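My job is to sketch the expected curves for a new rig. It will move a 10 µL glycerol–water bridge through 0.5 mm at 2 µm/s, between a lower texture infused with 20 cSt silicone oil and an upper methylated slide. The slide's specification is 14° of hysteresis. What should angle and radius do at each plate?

At that speed I can forget about viscous effects on the angles.

What I can't assume is that the two surfaces stay independent. Liquid connecting them gives lubricant a route across, and lubricant without a texture to spread it may collect at the edge and hold it.

So the specification describes my slide only until oil arrives. Drawing two plateaus 14° apart, or one flat lubricated line, would understate the swing and make a working rig look faulty.

For the slide I'll draw a long, sloping loop without plateaus, falling from about 95° towards 65° on stretching and climbing back on compression. That is double the dry range, probably owing to an oil ridge. Its radius should shift by under 0.1 mm. The infused end gets the sliding: about 0.5 mm in radius, at 98–100°. I'll ask for the two ends to be tracked separately, and for dyed oil to confirm transfer.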